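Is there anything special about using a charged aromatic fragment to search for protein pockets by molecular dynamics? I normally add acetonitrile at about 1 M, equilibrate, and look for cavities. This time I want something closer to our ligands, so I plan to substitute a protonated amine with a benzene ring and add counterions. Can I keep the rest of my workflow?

Mostly you can, but allow for the fragments sticking to one another. It is natural to expect cations to spread out, yet molar salt screens their repulsion over a few ångströms, and π-stacking can win. Pockets may then open too rarely because the free concentration is below what you added.

Try an ordinary run first. If clusters persist and the radial distribution of ring centres spikes at roughly 3.5–6 Å, attach a zero-charge dummy particle to each centre. Assign dummy pairs a 12-6 potential with its minimum at 12 Å and a depth of 0.0001 kcal/mol. The well is negligible, while the inner wall excludes stacks. Explicitly switch off the dummy's interactions with everything else, since default mixing rules would disturb binding and hydration.

Afterwards, make sure the spike has gone and the tail approaches one, and exclude the mixing time from analysis. Experience here is narrow, essentially protonated isoindoline in GAFF2/TIP3P. Leave the correction out if your fragment already disperses or if you are studying its self-association.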